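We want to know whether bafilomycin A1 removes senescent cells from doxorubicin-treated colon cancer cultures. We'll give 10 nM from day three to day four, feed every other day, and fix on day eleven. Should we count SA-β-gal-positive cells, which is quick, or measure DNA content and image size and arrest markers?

One option relies on cell machinery that your drug acts on, so the drug could alter the signal with the biology unchanged. Similarly, degrading gene-activating cofactors can raise production of an introduced protein, possibly hiding its weaker binding to chromosomes.

Your error would run downward. SA-β-gal is lysosomal, and this pulse nearly abolishes staining a week after washout, probably by lasting enzyme disruption, while cells remain large and rich in p21. You would report clearance of cells that are still there.

Take the second option, and keep SA-β-gal out of your definition. Report cells above 4C both as a fraction and per dish, since delayed diploid regrowth can inflate the fraction. Confirm arrest by scoring enlarged, p21-positive cells that stay negative after 24 hours of EdU.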